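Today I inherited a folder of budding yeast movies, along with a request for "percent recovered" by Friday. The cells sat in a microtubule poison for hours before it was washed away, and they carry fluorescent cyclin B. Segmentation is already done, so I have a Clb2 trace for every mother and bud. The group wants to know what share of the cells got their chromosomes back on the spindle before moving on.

My first impulse is to count falling traces, but those tell me only that APC/C switched on. Can I dismiss slippage because the drug is gone? No. Reattachment is slow, and models suggest that the last few unattached kinetochores hold the arrest poorly. Slippers could make up more than half of my complete degraders. Keeping only late exits or successful divisions won't remove them.

So on Friday I will report "Clb2 degradation (APC/C activation)" and explain that attachment was not measured and slippage may be the main route.

The real answer needs new movies, begun in G1, with Mad2-GFP stacks as well. I'll find degradation onset in each smoothed, background-subtracted trace, listing separately cells that stay arrested or lose less than half their signal in 90 minutes. For Mad2, I'll deconvolve, maximum-project, run a Laplacian-of-Gaussian filter, and keep each cell's brightest value. Cells above 1.1 times the top G1 value at onset count as slipping. Since Mad2 is only a proxy, I'll vary that cutoff and check segregation of a marked chromosome.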